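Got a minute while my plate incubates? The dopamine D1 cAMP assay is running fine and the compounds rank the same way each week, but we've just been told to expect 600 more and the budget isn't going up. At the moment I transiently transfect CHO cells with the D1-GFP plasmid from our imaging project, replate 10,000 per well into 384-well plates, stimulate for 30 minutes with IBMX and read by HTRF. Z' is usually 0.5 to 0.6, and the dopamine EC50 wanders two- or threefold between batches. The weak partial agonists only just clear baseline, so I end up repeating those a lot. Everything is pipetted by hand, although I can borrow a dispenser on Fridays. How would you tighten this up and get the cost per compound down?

I'd switch to one large, frozen batch of assay-ready cells, since weekly transfection is the likeliest source of drift, and screen before running curves.

1. Compare untagged D1 with D1-GFP at three DNA amounts, as the tag may reduce coupling. Higher expression lifts weak partial agonists, but keep a reference such as SKF 38393 clearly below dopamine's maximum.
2. Transfect the winner in bulk and freeze single-use vials after 24 hours. A stable line is better if the work will continue beyond these 600.
3. Titrate 1,000 to 5,000 thawed cells per well in low-volume white plates with 0.5 mM IBMX. Try 10 µL final volume, scaling the HTRF reagents down proportionally, as they are probably your main cost.
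4. Convert ratios to cAMP and keep responses within the standard curve's steep region. Make dopamine fresh with about 100 µM ascorbate, because oxidation also shifts EC50.
5. Prepare compound plates beforehand and dispense cells and detection reagents on Fridays, allowing for dead volume.
6. Screen at 1 and 10 µM in duplicate, about eight plates, then run ten-point curves on hits. If most compounds will be active, go straight to eight-point curves in single wells.

Pilot 20 known compounds first, including your weakest partials, aiming for unchanged ranking and Z' above 0.6. Keep dopamine and partial agonist controls on every plate.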